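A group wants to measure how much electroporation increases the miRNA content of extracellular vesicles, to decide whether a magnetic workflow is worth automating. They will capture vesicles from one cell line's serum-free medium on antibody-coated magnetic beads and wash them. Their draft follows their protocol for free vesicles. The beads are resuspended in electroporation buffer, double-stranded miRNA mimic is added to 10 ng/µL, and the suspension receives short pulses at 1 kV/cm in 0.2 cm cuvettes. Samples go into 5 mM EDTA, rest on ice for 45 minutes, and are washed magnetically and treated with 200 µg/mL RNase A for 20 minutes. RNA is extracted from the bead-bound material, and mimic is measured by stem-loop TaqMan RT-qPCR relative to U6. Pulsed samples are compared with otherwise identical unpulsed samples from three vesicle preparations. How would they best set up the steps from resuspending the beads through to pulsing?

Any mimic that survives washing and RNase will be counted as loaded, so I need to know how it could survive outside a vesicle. One way is to cling to the antibody-coated beads, which the magnet carries through every wash and into the extraction. Being double-stranded, it would also partly resist RNase A. My unpulsed samples would measure this, but vesicles hold so little that a real increase could vanish in the scatter of a large shared background. Preventing attachment makes more sense than trying to undo it, and a carrier RNA added first should compete for those sites without registering in a stem-loop TaqMan assay.

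Reasoning takes me only as far as that risk and remedy. For its severity and the doses I rely on limited experimental data for these beads, on which adsorbed mimic can hide loading altogether.

I would suspend the beads in half the final volume of electroporation buffer with 25 µg/mL poly(A), wait five minutes at room temperature, and then add the remaining buffer and mimic to 10 ng/µL. I would mix and pulse at 200 or 600 V, as the higher field tends to load more, keeping equally blocked unpulsed samples. I would check that blocking lowers the unpulsed signal, and try 600 V on buffer alone for arcing before risking any vesicles.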